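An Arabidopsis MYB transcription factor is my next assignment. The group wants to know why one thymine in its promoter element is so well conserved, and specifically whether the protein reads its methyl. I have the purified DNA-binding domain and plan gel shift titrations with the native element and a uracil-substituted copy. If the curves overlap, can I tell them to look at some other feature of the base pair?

I should measure Kd for C:G and 5-methyl-C:G at that position, side by side, before telling anyone to dismiss the methyl. Those duplexes give me a second comparison in which only that group changes. Clearly stronger binding to the methylated one would support recognition, although stacking or shape could be responsible as well as contact.

My reason comes from phage 933W repressor in vitro. At one position in its operator, uracil has almost no effect on affinity but drastically changes the bound footprint, and adding the methyl to cytosine gains roughly fivefold or more. I can't assume a plant MYB does the same, but overlapping curves would only tell me that the net binding energies match.

To look for a changed complex, I can try DNase I on the thymine, uracil and methylcytosine duplexes, each labeled at a single end. I'd digest them both bare and saturated with protein, and count only differences absent from the bare DNA.

All four duplexes go on this week's order, and the methyl stays on our list of candidates meanwhile.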